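Dear student,

A substance that cannot get to its target looks just like one that does nothing. Spectroscopists see this when they use a dissolved radical to amplify signals from fungal walls. Stirring it in can achieve nothing, whereas grinding works, probably by bringing it close to the compact, partly water-repelling polymers. Your project brought this to mind.

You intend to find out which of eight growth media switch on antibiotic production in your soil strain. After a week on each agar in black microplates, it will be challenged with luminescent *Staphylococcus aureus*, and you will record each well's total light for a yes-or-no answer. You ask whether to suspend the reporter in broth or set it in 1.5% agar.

The second choice encases the target, and encased targets can escape an agent that is plentiful nearby. Think of your antibiotic as the radical and the overlay as the fungal wall. The centre of a well can go dark while a ring of survivors glows at its edge, apparently because hydrophobic antibiotics make slow progress through agar. Since you record only the sum, you could reject a medium that supports production very well.

Happily, you need no mortar, because you can decline to build the barrier. Use broth. Grow the reporter to an OD600 of 0.4, bring it to 5 × 10^7 CFU/mL, and add 100 µL of a hundredfold dilution to each well. Read after 24 and 48 hours at 30°C. Your strain may compete harder on some media, so give no credit for partial dimming. Count a medium as positive only when the light is at or below the mean of reporter-free blanks plus four standard deviations.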